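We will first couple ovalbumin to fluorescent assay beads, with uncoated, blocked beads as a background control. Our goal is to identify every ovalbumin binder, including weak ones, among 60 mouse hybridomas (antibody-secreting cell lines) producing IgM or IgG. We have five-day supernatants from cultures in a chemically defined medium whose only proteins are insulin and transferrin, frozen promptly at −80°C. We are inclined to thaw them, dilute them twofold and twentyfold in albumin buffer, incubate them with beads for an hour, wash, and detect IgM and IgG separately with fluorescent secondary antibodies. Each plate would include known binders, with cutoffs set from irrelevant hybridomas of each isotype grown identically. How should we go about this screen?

Weak binders are the easiest to lose, so is there enough antibody to see them? Hybridoma supernatants commonly contain around 10 µg/ml, roughly 70 nM for IgG, or 35 nM after twofold dilution. Even with a dissociation constant of 1 µM, that occupies about 3% of accessible sites. Washing removes fleeting interactions, but densely coupled ovalbumin lets IgG hold on with two arms and IgM with several, greatly slowing escape. The twentyfold dilution then helps distinguish strong binding from marginal binding.

Could antibody disappear during storage in such a protein-poor medium? Plastic adsorbs a few tenths of a microgram per square centimetre, so a small tube might take one or two micrograms from a millilitre containing ten. Insulin and transferrin compete for that surface, and albumin protects the dilutions. One freeze and thaw may damage some IgM, but losing even a fifth of the activity is minor beside the tenfold range being tested.

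Might something in the medium compete with the beads or the detection reagents? There is no serum to supply bovine immunoglobulin, and neither insulin nor transferrin resembles ovalbumin. Dead cells will release some protein over five days, but the irrelevant hybridomas carry comparable debris, and washing removes soluble material before the secondary antibodies arrive. An albumin-reactive antibody could be absorbed by the diluent, but serum albumin and ovalbumin are unrelated despite their names.

Would sticky IgM masquerade as a weak hit? Its many binding sites do magnify slight nonspecific attraction. However, each supernatant is compared with blocked beads, which reveals its own bead stickiness, and IgM has its own cutoff from identically grown controls. Any slight cross-reaction between secondary antibodies would chiefly confuse the isotype of a real binder.

I am fairly confident that none of these effects is large enough to undermine the screen. Run it as proposed, with both dilutions, separate IgM and IgG detection, the background beads and the controls on every plate.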